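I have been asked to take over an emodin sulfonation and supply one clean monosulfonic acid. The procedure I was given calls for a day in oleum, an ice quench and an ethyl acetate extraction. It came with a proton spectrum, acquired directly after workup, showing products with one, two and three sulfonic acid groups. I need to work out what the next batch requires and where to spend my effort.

That spectrum only tells me where the mixture started, since these groups can leave again outside oleum. Will I be stuck with a disulfonated isomer? With emodin I should not be, as both higher products collapse to the same monosulfonic acid in roughly three hours. I can therefore keep the oleum step and gain selectivity afterward. I will stir everything, still acidic, in acetonitrile/hexane at room temperature, check each phase by NMR at one and three hours, and purify only when the extra signals are gone. An earlier column would waste future product.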